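A blank enzyme test on concentrated diatom medium seems to say that the algae secrete no mannan, a sugar polymer. Yet it can be there all along, and become detectable after purification. Other polymers retained during concentration possibly keep the test enzymes from working.

Veterinary laboratories meet a similar surprise when testing sheep for a respiratory mycoplasma. Undiluted swab DNA can reveal fewer carriers than a tenfold dilution, because the extract inhibits PCR. In both settings, the effort to supply plenty of target seems also to supply something that hides it.

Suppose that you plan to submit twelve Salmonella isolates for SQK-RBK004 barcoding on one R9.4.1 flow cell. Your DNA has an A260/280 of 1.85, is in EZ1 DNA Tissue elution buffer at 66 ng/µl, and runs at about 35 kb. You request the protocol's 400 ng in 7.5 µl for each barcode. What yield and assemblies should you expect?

Those quality figures describe the target, but say little about the liquid that would fill most of the sample volume. Enzymes respond to everything they receive, so a generous input can perform worse than a modest one. Your 6.1 µl of eluate is the counterpart of the undiluted swab extract, and our transposase is the enzyme exposed. Expect a risk of low read counts and open chromosomes despite excellent DNA, although we cannot predict the size of the loss.

EZ1 buffer reportedly inhibits this preparation at more than 2 µl per reaction. The evidence is limited, and sodium azide is an unconfirmed explanation. Unlike the algal medium, your extract should need only dilution, since about 125 ng can close a bacterial chromosome. Ask us for 2 µl of extract plus 5.5 µl of water, which gives 132 ng, and we will aim for at least 50× coverage on every barcode.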